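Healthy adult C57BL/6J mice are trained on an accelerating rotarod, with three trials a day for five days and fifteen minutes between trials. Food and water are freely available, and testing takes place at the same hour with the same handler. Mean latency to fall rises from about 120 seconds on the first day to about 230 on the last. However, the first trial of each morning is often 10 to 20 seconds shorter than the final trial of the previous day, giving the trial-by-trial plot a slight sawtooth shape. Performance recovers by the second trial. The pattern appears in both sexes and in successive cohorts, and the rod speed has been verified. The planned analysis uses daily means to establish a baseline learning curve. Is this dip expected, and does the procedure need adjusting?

Yes, the dip is expected, and the procedure needs no adjustment. It is usually called warm-up decrement, a brief loss of performance after a rest that is familiar from motor learning in both rodents and people. The mice need a trial to settle back into the posture, pace and level of arousal that the task demands. A drop of 10 to 20 seconds that disappears by the second trial, against an overall gain of about 110 seconds, shows that the skill is being well retained overnight. Its consistency across sexes and cohorts fits that reading.

Daily means are suitable for the baseline curve. Keep all three trials in each mean, since the first contributes in much the same way each day, and adding a warm-up run would change the amount of training and break comparability with your existing cohorts. Calculate one mean per mouse per day, then use a repeated-measures ANOVA with the Geisser-Greenhouse correction, or a mixed model if any values are missing, with day and sex as factors.

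Keep the trial-level data as well. If you later compare a mutant or a treatment with this baseline, the change from each day's last trial to the next morning's first can help distinguish an effect on overnight retention from one on learning within a session.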